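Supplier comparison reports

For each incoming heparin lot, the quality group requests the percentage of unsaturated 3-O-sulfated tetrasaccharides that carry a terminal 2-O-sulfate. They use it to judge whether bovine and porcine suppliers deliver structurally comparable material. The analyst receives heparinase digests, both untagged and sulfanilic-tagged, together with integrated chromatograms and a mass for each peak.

These tetrasaccharides frequently withstand Δ4,5-glycuronidase even when the terminal 2-position is free. Summing resistant peaks therefore overstates the percentage. The error may be greater in bovine intestinal lots, whose low 6-O-sulfation suits the enzyme poorly, and could create a false supplier difference. Assign the peaks directly before calculating anything.

1. Keep the untagged digest aside, because the spectral check needs material without the tag's absorbance.

2. Dilute 100 µL of tagged digest three- to fivefold with 5 mM sodium phosphate, pH 7.0. Add 20 milliunits of Δ4,5 2-O-sulfatase and hold for 24 hours at room temperature. Use no other enzyme, so that changes have one cause.

3. Include an untreated aliquot as the baseline and, ideally, treat a known 2-O-sulfated tetrasaccharide to demonstrate activity.

4. Run LC-MS with detection at 265 nm. A positive peak declines while a product 79.96 Da lighter increases. Insist on changed retention, since sulfate can also fall off in the source. No change suggests a free 2-OH.

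5. Balance losses against gains, because products often join existing peaks. Fractions with different isomer proportions help with pairing, and partial conversion may reveal coelution.

6. Measure untagged spectra beside references of both types under identical conditions, because the effect is small. Terminal 2-O-sulfation shortens the maximum near 232 nm by about 2 nm.

7. Accept assignments where the two tests concur, and flag the rest as tentative. Glycuronidase cleavage of a separate aliquot supports a free 2-OH. Do not demand cleavage after desulfation, since the product may resist too.

8. Using untreated areas, divide the accepted 2-O-sulfated total by the total for all unsaturated 3-O-sulfated tetrasaccharides and multiply by 100. Recalculate with tentative peaks counted as sulfated and report the range. If the supplier verdict depends on those peaks, identify them with standards or NMR.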